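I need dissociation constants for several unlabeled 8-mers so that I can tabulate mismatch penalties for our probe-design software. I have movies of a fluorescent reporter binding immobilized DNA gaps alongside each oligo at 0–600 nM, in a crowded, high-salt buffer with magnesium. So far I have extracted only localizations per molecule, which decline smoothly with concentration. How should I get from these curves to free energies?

The standard conversion treats fractional signal loss as competitor occupancy, which assumes that reporter dwell is constant. A complementary oligo can shorten that dwell at these concentrations even without a toehold. The conversion would then exaggerate affinity and distort your mismatch penalties.

Return to the traces and fit mean dwell τ for every matched and mismatched condition, weighting exponential components by population. Reports of shortening are inconsistent, so check this first. Flat dwells would support your simple conversion.

If dwells fall, fit k in 1/τ = 1/τ₀ + kC, where C is competitor concentration and τ₀ is the dwell without it. Localizations reflect frequency times dwell, so halving dwell can by itself remove about half the signal.

Estimate blocking from the arrival rate f, counted per unit of dark time. For simple equilibrium blocking at low reporter occupancy, try f/f₀ = 1/(1 + C/Kd). First check for missed events with shorter exposures, and for lost sites with a final competitor-free recording. Only then calculate ΔΔG = RT ln(Kd,mismatch/Kd,match), treating it as provisional because the mechanism is unsettled.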